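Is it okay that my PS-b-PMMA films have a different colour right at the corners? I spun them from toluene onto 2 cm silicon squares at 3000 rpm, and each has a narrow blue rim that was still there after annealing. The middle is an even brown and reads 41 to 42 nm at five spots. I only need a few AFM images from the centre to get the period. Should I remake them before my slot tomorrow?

Yes, that's normal, and there's no need to remake them. The blue rim is an edge bead, where solution collects during spinning and dries thicker, especially at the corners of a square. Annealing doesn't level it because the polymer can't flow that far. An even brown centre reading 41 to 42 nm at five spots is a good, uniform film.

For tomorrow:

1. Stay within the central centimetre, and grip the chips only by the rim.
2. Use tapping mode and record phase as well as height, since phase usually shows the domains more clearly. If contrast is weak, lower the amplitude setpoint a little or try a fresh tip.
3. Take 2 µm scans at 512 by 512 pixels and about 1 Hz in three separate places.
4. Flatten each image and get the period from the first peak of the radially averaged FFT. For hexagonal dots, this gives the row spacing, so multiply by 1.155 for the centre-to-centre distance.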